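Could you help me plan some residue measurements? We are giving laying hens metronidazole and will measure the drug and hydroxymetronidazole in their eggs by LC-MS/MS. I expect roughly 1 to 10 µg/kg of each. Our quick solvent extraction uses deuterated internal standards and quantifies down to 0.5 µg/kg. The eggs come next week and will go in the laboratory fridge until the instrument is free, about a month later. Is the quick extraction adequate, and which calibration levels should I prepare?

Your extraction may well be adequate, provided you change the storage. Over a month in the fridge, expect to lose more than half the metronidazole and roughly three quarters of the hydroxymetronidazole. Your weakest eggs could look blank. Deuterated standards only track losses after you add them, and freshly spiked controls would still look fine.

First, and above all, homogenise the eggs the day they come and freeze single-use portions at −20 °C, where both compounds hold for a month. Keep eggs separate unless you need a uniform pool. Borrow enough instrument time to assay a portion that day as your baseline.

Second, if you must use the fridge, plan around what will be left. Multiply the starting level by 0.40 for the drug and 0.25 for the metabolite. Your ranges become 0.4 to 4 and 0.25 to 2.5 µg/kg. For a delay of m months, 0.40^m and 0.25^m give only a guess, since first-order loss has not been established.

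Third, set those figures against your 0.5 µg/kg limit. Both lower ends miss it, so refrigerated eggs would need something more sensitive, such as solid-phase extraction with concentration. Aim for a validated limit near 0.1 µg/kg to leave a margin.

Fourth, calibrate in blank egg. Levels of 0.5, 1, 2, 5, 10 and 15 µg/kg would suit frozen samples. Add 0.1 and 0.2 with the sensitive method, provided validation covers the whole span.

Fifth, reassay stored portions in replicate against fresh standards after a week or two, while you can still switch methods. Stored concentration divided by baseline is your own retained fraction. Use your dosed hens' eggs, as spiked egg may behave differently.

Finally, state storage duration and temperature with each measured value. The factors above are thinly supported and may differ between shell eggs and homogenate, so never apply them as corrections. Check separately if frozen storage will exceed a month.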